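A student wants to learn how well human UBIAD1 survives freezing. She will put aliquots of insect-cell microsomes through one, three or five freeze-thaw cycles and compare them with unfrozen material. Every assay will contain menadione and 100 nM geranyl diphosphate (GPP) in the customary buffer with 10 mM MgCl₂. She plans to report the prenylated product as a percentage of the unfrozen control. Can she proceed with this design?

Question 1. When does the customary buffer mislead people working with these microsomes?

Answer. Trouble arises when they measure MK-4 formation from about 100 nM geranylgeranyl diphosphate (GGPP), or rank that donor against shorter ones. Added magnesium reduces the GGPP reaction while increasing those with GPP and farnesyl diphosphate, which shifts the apparent specificity. Such work calls for starting GGPP without a supplement and titrating each donor from zero.

Question 2. Which fact decides whether that applies here?

Answer. Her only donor is GPP, whose product increases between 1 and 30 mM added MgCl₂. The supplement helps the very reaction she is measuring, and she makes no claim about donor preference. Removing it would just weaken her signal.

Question 3. What should she do?

Answer. Since labs report differing behaviour for UBIAD1, she should confirm the magnesium response on a spare aliquot and compare pH 7.0 with 8.5, as for any new preparation. Her design is sound. She should keep the supplement, use the same buffer throughout, and report the percentage of GPP activity remaining as planned.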